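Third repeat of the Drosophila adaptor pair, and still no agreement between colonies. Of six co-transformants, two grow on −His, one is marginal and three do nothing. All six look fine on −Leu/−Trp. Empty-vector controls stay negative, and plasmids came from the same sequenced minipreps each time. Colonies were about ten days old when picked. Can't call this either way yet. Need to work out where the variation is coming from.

My best bet is a weak interaction near the HIS3 threshold, with differences in plasmid copy number and expression deciding which colonies grow. Ten-day-old colonies would widen that spread. Growth on −Leu/−Trp only shows that both markers are present, and the sequenced minipreps make the input DNA an unlikely source.

I'll retransform, pick eight to twelve colonies at three days, and grow them overnight in −Leu/−Trp. Then I'll wash them in water, normalize to OD600 0.5 and spot 5 µL of tenfold dilutions on −Leu/−Trp and on −Leu/−Trp/−His with 0, 1, 2.5 and 5 mM 3-AT, scoring at days three and five at 30°C. That also removes uneven inoculum, which can mimic growth. Equal numbers of empty-vector colonies go on the same plates, since a few could miss sporadic autoactivation.

The second candidate is a mildly toxic fusion, with some clones losing expression. The quickest check is to regrow the existing six, spot them alongside the fresh ones, and blot two growers and two non-growers for both tags. If the differences vanish, age or inoculum was responsible. If growth tracks protein level, it's expression, and I'll try a lower-expression vector or just the likely binding domains.

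Less likely, the growers have picked up a reporter-activating mutation, though that would be surprising three times over. If they stay positive with no difference in expression, I'll grow them without selection for the prey and retest clones that have lost it. Continued growth on −His would make them false positives.

I'll call it an interaction if most fresh clones beat their controls in two independent transformations and a second reporter agrees. If it's still split, I'll swap the vectors, then move to co-IP in S2 cells, especially as adaptor binding may need phosphorylation that yeast doesn't supply.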